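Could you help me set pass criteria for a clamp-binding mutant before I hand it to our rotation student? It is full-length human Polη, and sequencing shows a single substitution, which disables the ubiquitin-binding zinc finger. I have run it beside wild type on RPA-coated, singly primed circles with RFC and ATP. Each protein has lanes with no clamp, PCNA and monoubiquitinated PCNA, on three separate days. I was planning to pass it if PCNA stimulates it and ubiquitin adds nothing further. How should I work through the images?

Your criterion is right for this protein. The expectation changes when Polη loses its PCNA-interacting (PIP) boxes. With all three gone, either clamp lowers extension, apparently because loading obstructs the primer end, and even a working zinc finger cannot compensate. Your only substitution is in the zinc finger, so the internal boxes that overcome the obstacle, PIP1 and PIP3, are still there. You can proceed as you intended.

1. Check that the exposures are within the detector's linear range and that the PCNA reactions have not run to completion. A plateau would hide any extra effect of ubiquitin and could make wild type resemble your mutant.

2. Pick one product length and use it throughout. In each lane, subtract background and divide the signal beyond that length by the total signal.

3. Compare the mutant's no-clamp value with that of wild type at the same concentration. They should be similar. If the mutant is much weaker, check its concentration and integrity before interpreting clamp effects.

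4. For each protein on each day, divide both clamp values by that protein's own no-clamp value.

5. Examine wild type first. Its PCNA ratio should exceed one, and its monoubiquitinated PCNA ratio should be higher still. This confirms that loading works and that the assay can detect the contribution of ubiquitin.

6. Pass the mutant if its basal activity is normal and both ratios exceed one, with no reproducible advantage for the ubiquitinated clamp. Use your day-to-day variation to judge what counts as a difference, since these expectations are qualitative.

7. Investigate any other pattern. Extra stimulation by ubiquitin suggests a mix-up with wild type or residual ubiquitin binding. Flat or reduced extension with PCNA, while wild type responds normally, is a reason to check the protein's identity and look for degradation.

Give the student the ratios along with the aliquots, so that they have a reference for their first run.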